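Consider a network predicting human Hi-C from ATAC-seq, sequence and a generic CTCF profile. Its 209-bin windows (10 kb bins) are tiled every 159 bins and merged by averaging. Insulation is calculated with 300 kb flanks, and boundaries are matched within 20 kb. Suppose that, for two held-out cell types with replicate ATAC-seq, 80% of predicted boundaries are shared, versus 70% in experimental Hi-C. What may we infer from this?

The network receives identical sequence and CTCF inputs for both cell types, so only accessibility can make their predicted boundaries differ. Adjacent windows overlap by 50 bins, or 500 kb, and averaging softens disagreements between them.

Could seams, which fall at the same positions in both maps, explain the extra sharing? To lift 70% to 80%, roughly a third of all predicted boundaries would have to be shared artefacts, requiring a false call at a large fraction of the joins. That is unlikely, because each insulation score pools about 900 pixels, and the overlap leaves at most a small corner of that square uncovered.

We may infer that the predictions reproduce the broad conservation of boundaries, while making the cell types look somewhat more alike than Hi-C does: 20% of boundaries differ, against 30%. This fits a model that leans on shared inputs and misses some cell-specific boundaries. Noise in experimental boundary calls also lowers measured sharing, so the ten-point gap need not all be missed biology.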